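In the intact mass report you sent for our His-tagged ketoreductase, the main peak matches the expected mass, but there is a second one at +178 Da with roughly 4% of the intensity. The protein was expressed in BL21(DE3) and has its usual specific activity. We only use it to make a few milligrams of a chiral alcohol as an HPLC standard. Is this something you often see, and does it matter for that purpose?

Yes, it is common, and it won't matter for making your standard. The +178 Da peak is almost certainly N-terminal gluconoylation, a familiar modification of His-tagged proteins from BL21(DE3). The strain lacks 6-phosphogluconolactonase, so a reactive lactone accumulates and modifies the N-terminal amine. You may also see the phosphorylated form at +258 Da in future batches.

A small amount on the N-terminus is very unlikely to affect stereoselectivity, and your specific activity is normal, so use the enzyme as it is.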